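A small nucleoside peak in a transfer RNA digest is easily read as a scarce modification. For certain heavily modified uridines, however, some material emerges as a heavier product, probably made during enzymatic cleavage. The digest looks complete and spiked standards are recovered, but the count is low.

A proton NMR spectrum can be equally deceptive after a protecting group is removed with hydrochloric acid. Very electron-rich rings can trade bromine for chlorine, probably through reversal of bromination, while keeping the same splitting pattern. Each procedure creates an extra species that its customary check overlooks.

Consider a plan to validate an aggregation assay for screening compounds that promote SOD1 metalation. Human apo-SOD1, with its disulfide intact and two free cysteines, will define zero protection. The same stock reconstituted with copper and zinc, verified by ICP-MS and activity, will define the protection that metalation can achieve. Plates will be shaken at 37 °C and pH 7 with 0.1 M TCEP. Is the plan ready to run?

One standard is manufactured by reactive chemistry and inspected only for the desired change. Any other susceptible group could be transformed without notice. Copper loading takes the place of digestion or acid treatment, and cysteine that of the fragile uridine or bromine. ICP-MS, like the spiked standard, answers too narrow a question. The benchmark could promise more protection than metalation provides, making useful compounds look weak.

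Specifically, SOD1 can regain all its metal and activity while its free cysteines become irreversibly oxidized. It may then fail to aggregate even where cell-metalated protein does. Oxidation probably contributes, although higher copper occupancy may too. The chemist can switch acids, but copper is essential to this question, so controls are needed first.

Retain as-isolated protein and measure its metals. Compare all three preparations by maleimide-PEG gel shift and in the aggregation assay. If labeling falls, look for additions of 32 or 48 Da by intact mass. Accept the reconstituted standard only if its thiols are preserved and metal removal restores aggregation. Otherwise, use as-isolated protein as the benchmark, at its stated occupancy.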